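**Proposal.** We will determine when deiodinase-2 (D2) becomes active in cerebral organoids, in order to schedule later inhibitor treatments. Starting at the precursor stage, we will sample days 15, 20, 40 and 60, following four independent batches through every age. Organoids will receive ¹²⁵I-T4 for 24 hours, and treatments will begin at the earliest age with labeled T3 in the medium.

**Review.** Batch variation is the customary objection, but following each batch throughout answers it. My concern is that onset is dated from an event downstream of the reaction. Such a measure stays silent until every intervening step works, however early the activity begins. Trout vaccine scores have a comparable blind spot: they depend mainly on abdominal adhesions, and so miss reactions that produce only pigment or fluid.

The intervening steps here are survival and export of T3. Around day 20, organoids can contain active D2 yet yield nothing detectable in medium, possibly because precursors retain the hormone. Onset would be dated too late, and treatment would miss the early period.

Please build the schedule on sonicates at every age, including 10 nM unlabeled T3 to compete for the T3-degrading deiodinase-3. Pilot 50–100 µg protein with 20 mM dithiothreitol, tracer and a fixed 1–2 nM T4, for 1–3 hours at 37°C, and extract whole reactions. Match harvest ages exactly, because activity can nearly triple between days 15 and 20.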